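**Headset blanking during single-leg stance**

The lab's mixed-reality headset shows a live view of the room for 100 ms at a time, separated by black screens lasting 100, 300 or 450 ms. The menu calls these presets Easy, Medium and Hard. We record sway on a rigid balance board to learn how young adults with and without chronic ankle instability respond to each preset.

1. **Rename the presets by their timing.** Using seconds, calculate black / (visible + black) and 1 / (visible + black). This gives 50% at 5 Hz, 75% at 2.5 Hz and 82% at 1.8 Hz. Longer blanks also mean fewer interruptions, so analyze the presets as unranked categories.

2. **Allow for "Easy" being as hard as any.** Healthy sway will probably level off by 50% blanking. Ankle instability may produce the most sway at 5 Hz, but this is uncertain even with goggles. Pilot the headset against continuous viewing and closed eyes.

3. **Counterbalance presentation.** Otherwise, learning can mimic a preset effect.

4. **Compare before combining.** Prespecify mediolateral velocity and compute 100 × (preset − baseline) / baseline, using continuous headset viewing as baseline. Test the group-by-preset interaction two-sided, because the gap may shrink with longer blanks.

5. **Rank presets only from measured performance.** Check each group's raw velocities, order effects and restarts. To study blanking alone, program presets with equal cycle lengths.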